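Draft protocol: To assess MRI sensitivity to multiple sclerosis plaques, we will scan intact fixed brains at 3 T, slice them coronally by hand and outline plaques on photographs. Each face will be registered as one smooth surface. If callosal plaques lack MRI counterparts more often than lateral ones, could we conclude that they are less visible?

Comments: The draft imposes continuity on an object with movable parts. A fit denied the right structure distorts whatever it can adjust. In NMR binding analysis, wrongly giving free and bound protein equal signal decay rates yields a good fit but underestimates affinity.

Here the hemispheres probably shear front to back during slicing, and the warp would compensate by stretching tissue from the wrong depth. Visible midline plaques could be scored as absent, understating sensitivity. One cut need not be one MRI surface, so before concluding anything:

1. Register twice, using a 3D mask for each hemisphere.
2. Finish each fit by jointly optimizing in-plane and through-plane displacements at about 32 points, accommodating at least 6.5 mm in depth.
3. Blend the mappings, verify callosal alignment with landmarks other than plaques, and then score.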